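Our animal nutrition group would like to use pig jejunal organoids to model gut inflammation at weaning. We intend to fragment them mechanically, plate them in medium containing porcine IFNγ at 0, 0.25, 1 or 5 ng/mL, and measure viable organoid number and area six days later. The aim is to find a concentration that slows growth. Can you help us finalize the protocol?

I would move the IFNγ to the day after plating. In mechanically passaged mouse small-intestinal organoids, an otherwise tolerated dose can reduce establishment when given immediately, and the missing organoids are easily read as inhibited growth. Waiting 90 minutes avoids this at 0.25 ng/mL. For pig cultures the loss is only a risk, and the mouse interval may not carry over.

Plate in normal medium, count the fragments, and start every concentration at 24 hours. That delay is a cheap default, though it is unproven for your cells. Analyze number and size separately, because a dose can still be toxic after a wait, as 5 ng/mL can be in human colon organoids.

If your conclusion turns on timing, divide one passage into triplicate wells given IFNγ or vehicle, either within five minutes or at 90 minutes. Count viable organoids per seeded fragment on day 6. Loss with immediate dosing alone means you should keep a delay, while loss at both times calls for trying 24 hours with less cytokine. For the main series, dose at 24 hours.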